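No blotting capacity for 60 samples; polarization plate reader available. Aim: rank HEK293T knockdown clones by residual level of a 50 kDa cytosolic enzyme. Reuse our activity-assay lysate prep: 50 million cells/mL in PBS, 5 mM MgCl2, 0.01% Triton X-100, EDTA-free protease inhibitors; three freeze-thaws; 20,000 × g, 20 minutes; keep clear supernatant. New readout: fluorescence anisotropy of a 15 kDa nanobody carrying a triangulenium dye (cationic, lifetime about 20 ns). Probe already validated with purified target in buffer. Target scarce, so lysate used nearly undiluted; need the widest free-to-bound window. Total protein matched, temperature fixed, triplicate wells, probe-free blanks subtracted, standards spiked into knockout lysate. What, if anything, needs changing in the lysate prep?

I expect rotational correlation times near 6 ns for free nanobody and 25 ns for the complex. With a 20 ns lifetime, that gives about 0.23 and 0.56 of the limiting anisotropy. The window is good, provided unbound probe still tumbles freely in lysate.

Could viscosity spoil that? Fifty million cells per mL should yield roughly 5–10 mg/mL protein, adding only several percent, and most chromatin should pellet. Triton at 0.01% is about 0.16 mM, just below its critical micelle concentration, so micelles are an unlikely trap. Blanks cover autofluorescence and the background from scatter.

What else survives the spin? Ribosomes and tRNA largely do. At 10–20 pg RNA per cell, I could have 0.5–1 mg/mL, or about 1.5–3 mM nucleotide, against presumably nanomolar probe. My dye is a flat aromatic cation, well suited to stacking with nucleic acids. PBS and magnesium will weaken the electrostatic attraction, but even a millimolar dissociation constant per nucleotide could leave over half the probe associated. On a ribosome, it would look at least as immobilised as on target.

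I haven't measured this binding, but validation in buffer could not have revealed it, and probe-free blanks cannot subtract it. Spiked standards would calibrate the raised baseline without restoring the window. Matching protein also doesn't guarantee matching RNA between clones, and scarce target rules out dilution.

So I'll add a digestion with a salt-tolerant RNA/DNA nuclease after the freeze-thaws and before the spin, treating samples and knockout standards identically. The magnesium and EDTA-free inhibitors already suit it. Since ribosomal RNA is partly protected, I'll set the digestion time in knockout lysate, checking that free-probe anisotropy approaches the buffer value and spiked target gives the full shift, before processing all 60 samples.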